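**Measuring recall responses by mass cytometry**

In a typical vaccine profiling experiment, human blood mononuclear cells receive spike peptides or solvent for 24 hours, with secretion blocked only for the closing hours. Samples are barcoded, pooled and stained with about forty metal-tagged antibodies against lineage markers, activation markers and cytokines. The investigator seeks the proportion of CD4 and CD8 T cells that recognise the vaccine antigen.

Whatever the detector, a day-long culture lets IFN-γ from specific T cells activate MAIT, γδ and NK cells, which may then dominate the IFN-γ+ population. This secondary response depends on the peptides and includes CD69 induction, so it survives both solvent subtraction and CD69 gating.

Select live CD3+ singlets to exclude NK cells, then remove TCRγδ+ cells and Vα7.2+CD161-high MAIT cells before defining CD4 and CD8. Express IFN-γ+ cells relative to these conventional parents and subtract the matching solvent value. Alternatively, limit stimulation to roughly eight hours.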